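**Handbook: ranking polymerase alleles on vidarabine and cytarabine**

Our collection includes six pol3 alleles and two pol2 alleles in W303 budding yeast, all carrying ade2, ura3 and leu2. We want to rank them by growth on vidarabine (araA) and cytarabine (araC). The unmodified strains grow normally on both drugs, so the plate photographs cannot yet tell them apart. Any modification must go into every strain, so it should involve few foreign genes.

1. **Integrate human adenosine kinase (ADK) and human deoxycytidine kinase (DCK).** This step matters most. Both drugs must be phosphorylated before a polymerase can use them, and adding the first phosphate is the main bottleneck in yeast. ADK is there for araA and DCK for araC. Use one construct at LEU2, with ADK between the TEF1 promoter and CYC1 terminator, and DCK between the ADH1 promoter and terminator.

2. **Leave out the transporter.** Labelling strains suggest using human ENT1 (hENT1) plus one broad kinase, but native uptake suffices on the medium below. That design also risks weak araA activation, because DCK handles araA poorly and yeast's own adenosine kinase gives no useful sensitivity.

3. **Repair ade2 and ura3.** The construct only restores growth without leucine.

4. **Pour defined medium lacking thiamine, adenine, uracil and leucine.** Native uptake cannot be assumed adequate in rich medium. Omitting thiamine may derepress transporters, although that explanation is an inference.

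5. **Titrate each drug, starting around 10–20 μM.** Spot threefold dilutions of the engineered parent, a kinase-free strain and an engineered Pol δ proofreading mutant, and follow them for five days. Choose a dose that spares the parent and inhibits the mutant. The starting range comes from strains that also carry hENT1 and thymidine kinase, so ours may differ. Pol ε proofreading mutants are likely to need more drug.

6. **Blot for both kinases in every strain.** Unequal expression can mimic a replication phenotype.

7. **Include gemcitabine plates.** These check specificity, since proofreading mutants and their parent should be inhibited about equally.

8. **Add hENT1 if sensitivity stays weak despite confirmed expression.** For BrdU or EdU labelling, add it together with thymidine kinase.

The pair is known to suffice in W303. Each kinase's assignment to a drug rests on substrate preferences, so build single-kinase strains before calling either indispensable.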